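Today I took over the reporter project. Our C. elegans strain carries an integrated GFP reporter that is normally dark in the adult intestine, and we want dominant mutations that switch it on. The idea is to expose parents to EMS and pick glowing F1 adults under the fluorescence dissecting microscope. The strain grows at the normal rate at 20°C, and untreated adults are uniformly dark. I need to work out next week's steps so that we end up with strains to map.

Most people would start with late L4s or young adults, and I nearly did. However, EMS damage can wait several divisions before becoming a mutation. After late treatment, it could become fixed in an embryo's gut lineage and miss the germline, giving me a bright worm with dark descendants. I want fixation to happen in the parent's growing germline, so I will treat L2s.

I will bleach on Monday, hatch overnight without food, and feed on Tuesday. About 20 hours later, I will check that the larvae are roughly a third of adult length, with no vulval crescent, and add EMS.

Jackpots should mostly be small. I will use many plates, search them repeatedly, and single several bright F1s per positive plate in case of sterility, counting one line from each.

A heterozygote should give about three-quarters bright F2s, while an entirely dark brood suggests a mosaic. If candidates with bright F2s make up a low fraction of fertile candidates, I will treat earlier. Support for L2 over L1 or L3 is slight, so excluding older worms is my priority.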